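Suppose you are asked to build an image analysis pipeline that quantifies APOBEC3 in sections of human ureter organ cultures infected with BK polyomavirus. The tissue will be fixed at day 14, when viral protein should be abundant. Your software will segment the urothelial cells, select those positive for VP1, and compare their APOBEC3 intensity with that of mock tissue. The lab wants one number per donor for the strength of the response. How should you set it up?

Move the harvest to about day 21 before you write any code. At day 14, viral protein is widespread but APOBEC3 is almost undetectable, so even perfect segmentation would give you little more than background. A week later, APOBEC3 is widespread around the infected cells being extruded from the surface.

Now look at your selection rule. Most responding cells are neighbours with no viral antigen, and a VP1 mask throws them away. It may be that interferon escapes only from damaged cells and travels a short distance, or that some neighbours are reacting to an infection of their own that we cannot see.

So segment the whole urothelium. Classify each cell by VP1, and annotate late foci by their nuclear inclusions, dissolving nuclei and departing VP1-positive cells. Record every cell's APOBEC3 intensity and its distance from the nearest focus, with the positivity threshold set on matched mock sections.

Keep the two cell classes separate in the output, and compute each donor's number from day 21 foci with the VP1-negative neighbours included.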